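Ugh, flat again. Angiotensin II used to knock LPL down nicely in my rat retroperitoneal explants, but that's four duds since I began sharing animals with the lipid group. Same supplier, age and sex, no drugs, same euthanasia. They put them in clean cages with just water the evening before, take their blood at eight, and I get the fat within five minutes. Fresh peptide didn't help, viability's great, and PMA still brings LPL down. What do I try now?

My bet is the overnight fast plus the early collection. Either can abolish this response in male rat perirenal fat, probably by lowering phospholipase C β4 (PLCβ4), which relays the signal. Your neighboring depot may well behave similarly. PMA activates PKC directly, bypassing PLCβ4, so it still works.

1. Check feeding and collection times for your earlier rats, and compare raw vehicle LPL values between the good runs and the duds. Fasting also lowers baseline LPL through ANGPTL4, though mRNA may change much less than activity.
2. Leave chow available until euthanasia and collect about six hours after lights-on (13:00 for lights on at 07:00). Err later, since the response is present at lights-off but absent at lights-on, even in fed rats.
3. To confirm, compare those rats with fed and fasted rats taken at eight, ideally three or four each. Give explants vehicle, your usual angiotensin II dose and PMA. Freeze a piece at dissection for PLCβ4 protein and Angptl4, and keep cage changes and blood collection matched.
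4. If that restores suppression, ask for the lipid group's unfasted cohorts at that hour. Refeeding after their bleed is an option if the bleed is nonterminal and the protocol allows it, but validate it first, since a few hours of food may not be enough.
5. If you're stuck with fasted morning tissue, try an overnight preincubation with glucose and about 10 nM insulin, validating it against fed afternoon tissue. The rat's state at collection can carry over into culture, so this may fail.

If fed afternoon tissue is flat too, try an unbled rat to test for handling stress, then check Agtr1a expression and any changes in medium or serum lots.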